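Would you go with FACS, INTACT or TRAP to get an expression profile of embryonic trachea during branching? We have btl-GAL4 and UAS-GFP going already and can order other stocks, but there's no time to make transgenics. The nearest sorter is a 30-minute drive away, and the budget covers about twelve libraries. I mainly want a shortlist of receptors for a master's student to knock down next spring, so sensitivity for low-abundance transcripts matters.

I'd use FACS. Your stocks are ready, cells tolerate 30 minutes on ice in Schneider's medium, and a clean sort gives good sensitivity for rare transcripts.

Dissociate staged embryos, filter at 40 µm, and bring GFP-negative controls. Sort 10,000 to 20,000 live singlets through a 100 µm nozzle into lysis buffer. Use the twelve libraries for two stages, GFP-positive and negative, in triplicate, at about 30 million reads each.

btl-GAL4 also labels the CNS midline and may share the enhancer's activity in amnioserosa, lateral ectoderm and endoderm, which would affect all three methods. Image whole embryos at high gain, then pilot with qPCR for trh, sim and markers of other labelled tissues. A mixture still works for a shortlist, but check receptors against BDGP in situ images or by staining before ordering RNAi lines.

TRAP with UAS-GFP-RpL10A is the fallback if viability or sorter access disappoints, so order that stock now, though its background can obscure rare transcripts. INTACT makes most sense if you also want chromatin.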